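Anyone culturing neurons would assume that a glucose level the cells tolerate is safe to use. Add the glycolysis inhibitor 2-deoxyglucose, however, and low-glucose mixtures kill more cells than richer ones at the same ratio, possibly because sugar use drops below a survival minimum.

Similarly, a fungal protein that suppresses plant immunity looks inert when tested with the plant's receptor alone. Only when the receptor's trigger is added is there any cell death to prevent. Both preliminary tests omit the challenge that makes the factor count.

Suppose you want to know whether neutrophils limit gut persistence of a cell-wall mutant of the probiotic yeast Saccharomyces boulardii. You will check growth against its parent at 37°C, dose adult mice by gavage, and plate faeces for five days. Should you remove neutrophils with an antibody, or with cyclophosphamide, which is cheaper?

Here too, fitness is certified in one steady condition, which cannot expose a need that arises under greater strain. The counterpart of the inhibitor or trigger is body heat, which climbs to about 37.8°C each night. A fungal wall mutant can pass at 37°C and barely grow at 38°C, although for this yeast that is only a suspicion.

Unlike the bench examples, this experiment may also remove the challenge unnoticed, since cyclophosphamide can cool mice by about 1°C. Even rescue of the mutant alone could then be wrongly attributed to neutrophil loss. Prefer the antibody, especially as the drug also disturbs the gut lining and microbiota.

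1. Grow parent, mutant and complemented strains at their usual temperature and at 36, 37, 38 and 39°C, in liquid and on agar.
2. Verify temperatures to ±0.2°C, and look for declining relative growth across three runs.
3. Confirm that the antibody depletes neutrophils.
4. Before interpreting any rescue, confirm that core temperatures match controls in both light and dark phases.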